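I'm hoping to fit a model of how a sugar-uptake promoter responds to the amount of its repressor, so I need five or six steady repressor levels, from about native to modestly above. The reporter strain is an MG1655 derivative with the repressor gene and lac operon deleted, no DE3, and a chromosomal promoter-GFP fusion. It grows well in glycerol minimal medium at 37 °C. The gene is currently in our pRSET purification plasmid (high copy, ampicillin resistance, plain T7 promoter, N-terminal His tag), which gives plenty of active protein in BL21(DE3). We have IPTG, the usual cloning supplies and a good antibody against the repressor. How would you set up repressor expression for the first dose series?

Start with what would happen if you moved the present plasmid into your reporter strain. It would replicate and give ampicillin resistance, but its promoter needs T7 RNA polymerase, which BL21(DE3) supplies and your strain lacks. IPTG would have nothing to switch on. Stray transcription from the backbone might make some repressor, but you could not adjust it.

Adding the polymerase would bring a different problem. Sugar repressors are usually scarce, and leakage from a high-copy T7 construct could exceed the native amount before you added any inducer. So the gene needs a host promoter, few copies and modest translation.

Now consider the IPTG. Lactose permease can make induction all-or-none, because induced cells import more inducer. Your deletion removes that feedback, so the response should be graded. The deletion may also have removed lacI, which is easily supplied on the plasmid. Glycerol causes little catabolite repression and stays the same across cultures, so the medium can stay.

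Next comes the protein. Activity after purification is reassuring, but an N-terminal tag could still shift the DNA affinity you want to model. Since you have an antibody, simply leave it off. Once made, both repressor and GFP are diluted by growth, so they need several generations to settle.

I would clone the untagged gene into a low-copy pSC101 vector carrying lacIq, behind a tightly repressed lac promoter with a weak ribosome binding site. Grow cultures exponentially for about eight generations at zero IPTG and at concentrations from 5 to 500 micromolar. Make one check, a quantitative blot against wild-type MG1655 in the same medium, and use it to choose your six doses and to give the model measured repressor levels. I am confident that this design will give steady, graded expression, but only moderately sure that the uninduced level will fall at or below native, which the blot will tell you.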